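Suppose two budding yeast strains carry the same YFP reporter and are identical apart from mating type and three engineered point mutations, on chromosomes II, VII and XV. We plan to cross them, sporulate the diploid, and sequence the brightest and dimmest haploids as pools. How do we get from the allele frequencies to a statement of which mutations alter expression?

Sorting shifts an allele's frequency according to its own effect plus those of linked variants. Between divergent yeast strains, where linked variants abound, three meioses reveal considerably more reporter loci than one, though labs' results differ and such crosses warrant a one-meiosis comparison.

Here each mutation occupies its own chromosome, so the linked contribution is zero, with nothing to cancel or split. Thus Δ = f(bright) − f(dim), where f is the mutant allele's frequency, reflects that mutation, and positive values mean increased expression. Sporulate once, sort, and calculate Δ at all three sites.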